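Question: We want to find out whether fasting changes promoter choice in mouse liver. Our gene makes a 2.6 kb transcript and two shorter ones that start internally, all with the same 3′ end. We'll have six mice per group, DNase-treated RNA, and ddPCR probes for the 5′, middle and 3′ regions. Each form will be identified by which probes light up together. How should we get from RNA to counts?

Best answer: Your short forms are defined by what they lack, and you will be looking for that absence in an enzyme's copy. An unfinished copy of something long can be indistinguishable from a faithful copy of something short.

If reverse transcriptase stops halfway along your long transcript, or copies it as separate pieces, the droplets will report short forms. You would undercount the upstream promoter's output and credit some of it to the internal ones.

Aim for one continuous cDNA per RNA. Start with about 500 ng of RNA with an integrity number above 9. Reverse transcribe it in a tube with SuperScript IV and a single gene-specific primer just downstream of the 3′ amplicon, avoiding hexamers and pooled reverse primers. This can preserve linkage over nearly 3 kb. Then dilute the cDNA until fewer than 20% of droplets are positive for any target, so that separate molecules seldom pass for a complete one.

Both one-step and two-step workflows can make whole RNA appear fragmented, and results vary between labs without a known explanation, so test yours before using the mouse samples. Run full-length DNA first, aiming for under about 6% partial patterns. Then run a full-length synthetic RNA, whose Poisson-corrected intact fraction should be close to its value by electrophoresis.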